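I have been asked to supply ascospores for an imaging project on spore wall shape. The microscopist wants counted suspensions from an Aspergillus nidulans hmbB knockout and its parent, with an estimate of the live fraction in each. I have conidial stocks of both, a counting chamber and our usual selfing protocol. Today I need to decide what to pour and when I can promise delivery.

Most people would tape the plates on day two, since restricting air encourages fruiting, and add more tape if yields disappointed. With this knockout, that would leave me crushing miniature cleistothecia holding perhaps a hundred spores at best. Ordinary unsealed plates would be no better. It apparently wants only partial oxygen restriction.

So I will use 40–45 mL of complete agar in each 9 cm dish, unsealed, at 37 °C in the dark. The oxygen explanation is unproven and the evidence sparse, so I will keep taped and normal-depth unsealed dishes for comparison.

My colonies need room around them, because the few full-sized bodies grow at their margins. I will clean and crush at least ten individually, taking care not to count reddish granules as spores.

Delivery involves a trade-off. I should expect around a thousand spores per body at two weeks, ten thousand at four and a hundred thousand at six, while viability slides from about 1% to nothing. I will promise week four, plate at least 100,000 spores, and report 100 × colonies / spores plated.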